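A serum-killing assay is meant to show whether a probiotic bacterium would be destroyed if it escaped into the blood. Some E. coli die in the assay when grown in rich broth, yet multiply when grown in a minimal glucose medium. The reason is unknown, and broth alone can give false reassurance.

The general point is that living things retain states acquired before a measurement. Making the measurement identical for all of them does not wipe those states away, so the preparation belongs in the protocol.

Exercise.

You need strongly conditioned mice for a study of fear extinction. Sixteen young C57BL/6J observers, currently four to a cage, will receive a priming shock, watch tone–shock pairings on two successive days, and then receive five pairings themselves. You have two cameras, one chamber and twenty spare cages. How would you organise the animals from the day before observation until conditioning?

Solution. Conditioning is the assay here, and housing is the growth medium. The spare cages make it easy to separate the mice in the hope of sharpening their social interest. Bacteria cannot predict what that would do, but the available mouse evidence, which is limited, indicates weaker learning. You would begin extinction with less fear to extinguish, and might mistake low freezing for rapid recovery. The microbiologist tests both histories to find the worst case, whereas you need only the one that supports learning.

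Isolation from 24 hours before observation reduces later fear acquisition in C57BL/6J observers, although its mechanism is unknown. Keep the four groups stable for at least two weeks, transfer each intact to a clean cage the day before starting, and return every mouse to its companions overnight. After the final observation, allow only about 15 minutes alone before conditioning.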